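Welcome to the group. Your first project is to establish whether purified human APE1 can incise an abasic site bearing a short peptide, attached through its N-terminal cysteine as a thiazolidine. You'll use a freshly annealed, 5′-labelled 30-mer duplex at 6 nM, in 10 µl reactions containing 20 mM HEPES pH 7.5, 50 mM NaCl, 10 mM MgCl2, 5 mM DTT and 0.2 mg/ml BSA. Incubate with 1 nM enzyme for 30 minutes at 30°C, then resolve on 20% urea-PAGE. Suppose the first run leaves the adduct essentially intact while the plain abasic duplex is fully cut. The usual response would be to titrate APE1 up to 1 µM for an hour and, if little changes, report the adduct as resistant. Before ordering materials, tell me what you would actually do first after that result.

I'd first ask whether that result describes the adduct or the reaction mixture. The plain duplex was fully cut, so the enzyme is alive, but APE1 handles ordinary abasic sites so quickly that this control could go to completion in quite unfavourable conditions.

DTT is a thiol as well as a protectant, and thiazolidine formation is reversible, so it might help strip the peptide. Annealing heat might do the same. But either would regenerate a cleavable site, and your adduct survived, so neither explains the result. BSA could bind the peptide and hide the lesion, though nothing suggests such affinity, and its usual effect is to keep dilute enzyme off the tube walls. HEPES is largely innocent towards aldehydes, and 50 mM NaCl and 30°C are mild enough for both enzyme and duplex.

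Magnesium is harder to dismiss. It is there for catalysis, but its concentration also changes what APE1 accepts. Ordinary abasic incision works well at 10 mM, whereas incision beside damaged bases and exonuclease activity generally favour much less and are suppressed at high concentrations. Your adduct has an opened sugar and a bulky substituent, so it may behave like those awkward substrates. Free magnesium in cells is typically only 0.5 to 1 mM. Raising the enzyme a thousandfold in the same buffer therefore risks reporting a resistance that belongs to the buffer.

I'm confident that this needs excluding, although I can't say that lowering magnesium will rescue cleavage. I would first run 0.1, 0.5, 1, 5 and 10 mM MgCl2 against 1, 10 and 100 nM APE1 for 30 minutes. Include matched enzyme-free incubations to reveal peptide loss, and run incised plain duplex alongside so you can distinguish true incision from exonuclease trimming. Only if the adduct survives throughout would I go to 1 µM, at both low and high magnesium, before calling it resistant.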